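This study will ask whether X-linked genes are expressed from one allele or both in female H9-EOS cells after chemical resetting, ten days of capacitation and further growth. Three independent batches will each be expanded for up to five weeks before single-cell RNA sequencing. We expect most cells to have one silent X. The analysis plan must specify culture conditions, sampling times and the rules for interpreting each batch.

All batches will be expanded in E8 with daily feeding. This is the main protection against confusing loss of inactivation during growth with failure to establish it. XAF (XAV939, Activin A and FGF2) would continue the Wnt inhibition used in capacitation, but these cultures erode faster in it, for reasons that are unknown. At three weeks we would expect roughly one cell in four to be eroded in XAF, and one in ten in E8. By seven weeks, XAF cultures lose bulk XIST entirely.

1. When capacitation ends, we will take RNA, fix coverslips and bank vials from every batch. We anticipate inactive X marks in about nine cells out of ten.
2. Every few passages, we will measure XIST by quantitative PCR relative to that baseline. This will show trends but will not count as proof of inactivation, because naïve cells express XIST too.
3. At baseline, three weeks and harvest, we will combine H3K27me3 immunostaining with RNA-FISH for XIST and XACT.
4. The eroded fraction will be the number of cells with neither an XIST cloud nor an H3K27me3 domain, divided by all cells scored. Cells with just one mark will be reported separately.
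5. XACT will be recorded but will not by itself exclude a cell, since an X bearing both marks can still express it. Bulk XACT appears to be a poor guide and will not be used to grade batches.
6. Silencing will be assessed from single-cell allelic expression at heterozygous sites. We will report which X is silent, without assuming that the choice is random.
7. Where erosion rises, we will first try that batch's banked cells, rechecking their marks after thawing.

Because E8 cannot be relied on for permanent protection, we will harvest each batch at the first passage that gives enough cells and report its eroded fraction beside its allelic results.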